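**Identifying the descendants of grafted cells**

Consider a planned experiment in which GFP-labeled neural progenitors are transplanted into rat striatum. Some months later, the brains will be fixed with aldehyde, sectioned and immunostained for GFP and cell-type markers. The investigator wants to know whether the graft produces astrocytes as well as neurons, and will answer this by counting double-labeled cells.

An antibody stain can show GFP well in one cell type and poorly in another. In fixed CMV-EGFP mouse forebrain, many neurons stain strongly, whereas astrocytes stain weakly unless sections are heated. Routine staining might likewise make a mixed graft look neuronal. Although the benefit is unproven in grafts, begin by heating sections before the primary antibody, for 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine. Check against GFP-free tissue heated, co-stained and imaged alike, and count astrocytes as graft-derived only above that background.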